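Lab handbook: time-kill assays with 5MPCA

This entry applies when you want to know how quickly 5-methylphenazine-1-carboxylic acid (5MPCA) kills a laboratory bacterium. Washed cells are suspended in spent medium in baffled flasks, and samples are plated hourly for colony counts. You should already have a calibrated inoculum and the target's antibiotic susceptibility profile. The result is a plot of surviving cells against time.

1. Start with E. coli K-12 carrying a constitutive plasmid encoding phzA-G, phzM and phzS frameshifted at position 998. A Pseudomonas aeruginosa phzS knockout seems simpler, but may release too little 5MPCA, giving misleadingly flat survival curves.
2. Grow empty-vector, phzA-G-only and intact-pathway strains alongside it. These help separate its effects from those of exhausted medium and other phenazines.
3. Incubate overnight in LB at 30 °C with shaking. Include the selective antibiotic equally throughout if the target tolerates it, because unselected cultures yield less.
4. Pellet at 7,000 × g for five minutes and filter through 0.22 µm, so producer cells cannot inflate your counts.
5. Analyze a 1:1 methanol mixture by positive-mode LC-MS for m/z 239.0815 (±10 ppm). Laboratories disagree about production, so verify your own material.
6. Supplement all filtrates with 5 mM dithiothreitol just before time zero, because reduction increases potency. For unfamiliar targets, titrate it and run a reductant-only flask.
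7. Include full- and half-strength filtrate and shake well, since killing needs high doses and oxygen.
8. Report survival against equally diluted controls. Name the agent as a mixture, because 5MPCA spontaneously forms red derivatives.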